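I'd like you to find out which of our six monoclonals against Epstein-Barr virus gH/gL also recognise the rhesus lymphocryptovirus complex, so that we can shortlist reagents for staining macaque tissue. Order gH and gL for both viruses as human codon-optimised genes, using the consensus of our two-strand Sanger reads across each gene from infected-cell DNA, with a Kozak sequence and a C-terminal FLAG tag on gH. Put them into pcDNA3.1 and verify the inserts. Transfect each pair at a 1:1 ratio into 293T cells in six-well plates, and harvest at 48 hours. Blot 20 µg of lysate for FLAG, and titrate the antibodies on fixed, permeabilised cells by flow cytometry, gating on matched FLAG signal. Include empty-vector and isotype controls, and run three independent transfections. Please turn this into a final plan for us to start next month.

My main concern is a false negative caused by a poor rhesus complex, since gH depends on gL for proper folding and FLAG reports only gH. A wrong gL sequence could cause exactly that. But I am ordering from our own two-strand reads of infected-cell DNA, so I will not inherit a database error, and verifying the inserts covers synthesis mistakes. Each gH also gets its natural partner, which makes me fairly confident that both pairs will assemble.

The complexes might reach the surface with different efficiencies, but I am staining permeabilised cells, so retained protein remains accessible. Unequal expression could masquerade as weaker recognition, which is what matching FLAG signal addresses, while the blot will show whether gH is full length. The tag sits on the cytoplasmic tail, well away from the likely epitopes.

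Fixation could destroy an epitope, although I would see that as a failure on the Epstein-Barr complex too, and tolerance of fixation is useful in a tissue reagent anyway. If all six bound only the Epstein-Barr complex, I could not fully separate epitope divergence from poor rhesus assembly, but that possibility does not justify extra constructs now. Nor will binding in 293T cells guarantee staining in sections, which is acceptable for a shortlist.

I will start next month with the plan unchanged. I will order the four codon-optimised genes now, with Kozak sequences and FLAG on each gH, and verify them in pcDNA3.1. In three independent transfections, each pair will go into 293T cells at 1:1, with harvest at 48 hours, a FLAG blot of 20 µg of lysate, and flow titrations alongside empty-vector and isotype controls. Antibodies that reproducibly show dose-dependent rhesus binding at matched FLAG signal will go forward to macaque tissue.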